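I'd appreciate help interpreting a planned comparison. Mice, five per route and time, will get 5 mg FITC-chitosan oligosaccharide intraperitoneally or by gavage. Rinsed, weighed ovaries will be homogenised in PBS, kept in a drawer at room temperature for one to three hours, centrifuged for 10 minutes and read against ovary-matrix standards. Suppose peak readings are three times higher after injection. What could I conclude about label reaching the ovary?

Let's start with the wait in the drawer. To create a threefold difference, one group would have to lose about two-thirds of its signal relative to the other in at most two extra hours. Fluorescein is stable over that time in the dark, and PBS holds the pH that governs its brightness. Enzymes might trim the sugar chain, but the dye would still fluoresce. We can expect only small drift, far short of what is needed.

Next, what differs between our samples and standards? Ovary matrix accounts for background and quenching, but some cationic oligosaccharide may leave with the pellet, so we should spike the standards before centrifugation. A shared fractional loss cancels between routes. It might cancel imperfectly if gavage delivers smaller fragments or free dye, but those should stay in the supernatant more readily, which would tend to shrink the injection's advantage.

Finally, the routes give different access to the tissue. An intraperitoneal dose can reach the ovary locally as well as through blood, and rinsing may not remove all the label bound to its surface. The bursa around a mouse ovary offers some shielding, so we should trim it and the fat consistently. Local uptake could be a substantial share of the signal. It still counts as label arriving at the organ, but we cannot assign it to the circulation or to follicles from a homogenate.

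We can conclude that, at the sampled peaks, about three times as much recoverable label per gram is associated with the ovary after injection as after gavage, and the bench wait does not undermine that. The ratio does not measure oral bioavailability or total exposure over time. If we want to go further and claim that intact oligosaccharide entered the ovarian interior, we will need tissue sections and a size separation of the extract.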